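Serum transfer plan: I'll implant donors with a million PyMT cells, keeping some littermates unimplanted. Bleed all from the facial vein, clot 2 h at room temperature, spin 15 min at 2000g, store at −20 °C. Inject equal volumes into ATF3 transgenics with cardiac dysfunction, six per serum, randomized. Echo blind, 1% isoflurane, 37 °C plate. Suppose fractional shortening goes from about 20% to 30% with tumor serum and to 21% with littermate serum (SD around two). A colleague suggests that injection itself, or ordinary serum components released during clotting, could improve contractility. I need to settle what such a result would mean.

Two hours of clotting lets platelets release serotonin, TGF-β, PDGF and other active factors, so serum is not an inert vehicle. However, littermate serum is clotted, spun, stored and injected in the same way and at the same volume. If the injection or ordinary clotting products improved contractility, those recipients would improve too. They move from 20% to 21%, so these shared influences, along with time and repeat imaging, net about one point.

Tumor serum gives nine points more. With six mice per group and an SD near two, the standard error of that difference is about 1.2, for a 95% interval of roughly 6 to 12 points. Randomization and blinded echo at matched anesthesia and temperature keep the comparison fair. Any extra factors released by tumor donors' platelets would still be a consequence of the tumor.

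The littermate arm answers my colleague's point. This result would mean that serum from PyMT tumor-bearing mice carries a transferable activity that improves fractional shortening in ATF3 transgenics. I'll proceed as planned.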